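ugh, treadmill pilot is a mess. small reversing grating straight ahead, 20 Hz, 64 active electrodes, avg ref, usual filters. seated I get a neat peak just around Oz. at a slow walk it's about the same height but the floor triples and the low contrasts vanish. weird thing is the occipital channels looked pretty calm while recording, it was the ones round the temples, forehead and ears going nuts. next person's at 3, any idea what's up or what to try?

My bet is that your average reference is carrying the noise into Oz. Walking sets off jaw, face and eye activity at those outer electrodes, and averaging puts a share into every channel. The live display probably used a different reference, so the back looked calm.

Before 3, reanalyse the pilot as Oz minus the mean of Oz, O1, O2, POz and Iz, repairing any bad channels first. This approximates a Laplacian, cancelling noise those channels share while keeping part of your focal peak. Also try Oz minus a quiet Pz or CPz, and Oz minus the mean of PO3, PO4, PO7 and PO8. Compare 20 Hz against neighbouring bins, treating seated and walking alike, since the peak may shrink while signal-to-noise improves. If walking signal-to-noise climbs towards seated levels, you've found it.

If the floor stays high, check the spectrum. Broad high-frequency noise, worst in the lowest occipital row, suggests neck muscle, so use a reference without Iz and put the grating at eye level or slightly below. Bursts at each footfall or peaks at step-rate harmonics suggest movement, so snug the cap and secure the cables to the upper back with some slack.

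For the next person, ask for a loose jaw, relaxed forehead and no talking. Start with a minute each of sitting, standing and walking at high contrast to check the new reference. If low contrasts still vanish, slow the belt and run fewer levels for longer, remembering that halving the noise amplitude takes four times the data.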